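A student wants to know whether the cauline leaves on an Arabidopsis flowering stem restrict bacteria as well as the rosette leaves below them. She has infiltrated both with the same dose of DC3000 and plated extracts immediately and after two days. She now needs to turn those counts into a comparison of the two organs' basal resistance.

Bacterial counts reflect only the defenses that the bacteria fail to disable. Write final log₁₀ density as A − (1 − s)R, where A is unrestricted density, R is resistance, and s is the fraction suppressed. With A equal, cauline minus rosette density is (1 − s)(R_rosette − R_cauline).

Coronatine probably raises s by inhibiting salicylic acid defenses, shrinking real differences toward zero. Therefore, infiltrate an existing coronatine-deficient mutant too, and test the organ × strain interaction before claiming equality. Evidence comes from leaf ages and varies between labs, so this pairing must establish whether masking occurs here.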